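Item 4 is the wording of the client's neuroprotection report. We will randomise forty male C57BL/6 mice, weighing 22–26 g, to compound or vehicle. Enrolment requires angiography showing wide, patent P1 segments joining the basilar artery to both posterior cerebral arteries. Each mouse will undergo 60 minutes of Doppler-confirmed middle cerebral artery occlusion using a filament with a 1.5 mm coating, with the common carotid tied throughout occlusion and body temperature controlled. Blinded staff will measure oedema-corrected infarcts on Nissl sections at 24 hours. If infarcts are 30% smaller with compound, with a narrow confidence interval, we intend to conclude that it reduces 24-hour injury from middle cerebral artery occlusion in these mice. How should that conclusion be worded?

The filament model earns its name when the occluder blocks the middle cerebral artery origin while the posterior circulation stays supplied. That is not assured in C57BL/6 mice, whose connections between the basilar and posterior cerebral arteries are often small or absent. With the common carotid tied, such animals can develop hippocampal and thalamic ischaemia (though laboratories report mixed results on the tie's effect), and an apparent treatment effect may partly reflect injury outside the intended territory.

This protocol deals with that objection. Every enrolled mouse has wide, patent P1 segments, so the basilar artery can feed both posterior territories during carotid ligation. The short, 1.5 mm coating also limits obstruction of neighbouring branches. It could make occlusion less dependable, but the weight range is narrow and Doppler confirms the fall in flow in each animal. The anatomical selection does restrict the population, which the phrase "in these mice" already acknowledges.

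The usual sources of false protection are also covered. Temperature control addresses cooling during the procedure, oedema correction keeps reduced swelling from passing as tissue salvage, and randomisation with blinded measurement guards against allocation and scoring bias. Nissl staining delineates infarction adequately at 24 hours. Forty animals is a credible number, and the stipulated narrow interval answers the question of precision.

A compound might act by improving collateral flow, or merely postpone cell death. Either would undermine a claim of direct or lasting neuronal protection, but the proposed sentence makes neither claim. Less injury at 24 hours would remain true in both cases, so I see no grounds for demanding further experiments.

The conclusion is sound as intended, and I would accept it with confidence. Write: "In male C57BL/6 mice with angiographically confirmed wide, patent P1 segments bilaterally, the compound reduced oedema-corrected infarct size at 24 hours after a 60-minute middle cerebral artery occlusion by 30% relative to vehicle (95% confidence interval, X to Y)."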